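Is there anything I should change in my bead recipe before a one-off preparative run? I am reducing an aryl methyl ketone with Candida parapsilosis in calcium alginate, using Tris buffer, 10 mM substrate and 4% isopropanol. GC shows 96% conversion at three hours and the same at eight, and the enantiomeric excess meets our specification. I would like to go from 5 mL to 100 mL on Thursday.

A hasty recommendation to switch to zinc beads would cost you a fresh preparation for little or no gain. The gelling ion matters when this yeast faces a sluggish ketone that remains well short of completion after a day. There, fresh zinc alginate can carry conversion much further than calcium alginate.

Your reaction levels off near completion within three hours, and on such easy ketones the two gels finish about level. Keep your calcium recipe. Hold bead size, bead loading per mL and concentrations constant, mix well, and check conversion and enantiomeric excess before workup.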